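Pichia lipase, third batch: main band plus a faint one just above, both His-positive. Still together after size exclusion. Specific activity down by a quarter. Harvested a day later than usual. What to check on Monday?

My best bet is a differently glycosylated form of the lipase, with incomplete removal of the alpha-factor leader next, if that's my secretion signal. Both would keep the His tag and could coelute on size exclusion. The extra day also makes proteolysis worth checking, since the faint band could be intact enzyme and the main band slightly clipped.

On Monday I'll run batch three beside an earlier batch, about 2 µg per lane, with and without Endo H or PNGase F after denaturation for an hour's digest at 37 °C. I'll include a glycosidase-only lane and do a His blot, because either enzyme can run close to a lipase.

If the doublet collapses to the same position as the old batch, it's N-glycosylation and I can probably live with it. If the upper band survives and the main band matches, I'll suspect retained leader or O-mannosylation. If the upper band matches the old material and the main band is smaller, it's clipping. Intact mass on the deglycosylated sample is my fallback, with N-terminal sequencing if needed.

A faint band can't easily explain a quarter of the activity, even if it's completely inactive. I'll therefore assay both batches together in triplicate with fresh substrate and remeasure protein, checking against band intensity because Pichia pigments can inflate A280. If the gap disappears, the batch is usable. If it holds, the main species is probably partly damaged, and I'll compare the size exclusion traces for aggregation and check any saved supernatant from the usual harvest day.

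For the next run I'll return to the normal harvest time, save daily samples and purify promptly in the cold. If there's clipping, I'll induce at 20 to 25 °C near pH 6 with 1% casamino acids, avoiding PMSF because it can inhibit lipases. Should I need a single species from this batch, I'll try a shallow ion exchange gradient and assay across the peak.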